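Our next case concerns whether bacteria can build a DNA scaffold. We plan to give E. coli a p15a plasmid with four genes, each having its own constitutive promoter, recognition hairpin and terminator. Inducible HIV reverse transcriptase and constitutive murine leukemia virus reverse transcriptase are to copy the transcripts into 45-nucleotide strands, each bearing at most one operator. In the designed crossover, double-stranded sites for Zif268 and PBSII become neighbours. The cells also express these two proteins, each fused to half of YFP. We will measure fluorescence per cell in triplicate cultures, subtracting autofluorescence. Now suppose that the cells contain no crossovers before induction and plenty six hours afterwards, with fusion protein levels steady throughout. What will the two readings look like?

Split YFP becomes fluorescent when its halves meet, fold together and mature. Binding the two zinc finger proteins at neighbouring sites holds the halves within a few nanometres and greatly increases that rate. The question is whether anything does this before crossovers exist.

The plasmid is a candidate, since it carries the operators as double-stranded DNA and both proteins can bind there. However, each strand bears at most one operator, so the plasmid's sites lie in separate genes, with a hairpin, terminator and promoter between them. That implies roughly a hundred base pairs or more, or upwards of 30 nanometres along a fairly stiff helix, well beyond the reach of ordinary fusion linkers. Looping and supercoiling could permit occasional encounters, but a p15a plasmid is present at only about ten to fifteen copies. To erase the contrast, those occasional encounters would have to rival plentiful scaffolds holding the sites side by side, which is unlikely. The uncopied transcripts are also poor substitutes, since these fingers recognize duplex DNA.

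The YFP halves can also associate unaided, and the product is essentially irreversible. This gives some background that autofluorescence subtraction will not remove. It would mask the scaffold only if expression were high enough for spontaneous assembly to dominate. With fusion levels steady, it should contribute broadly similar amounts to both readings.

The first reading should therefore be low, though probably above zero, and the six-hour reading clearly higher, since six hours allows ample time for complementation and chromophore maturation. The fold increase cannot be calculated from these details, but the rise should chiefly reflect crossovers bringing the two operators together.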